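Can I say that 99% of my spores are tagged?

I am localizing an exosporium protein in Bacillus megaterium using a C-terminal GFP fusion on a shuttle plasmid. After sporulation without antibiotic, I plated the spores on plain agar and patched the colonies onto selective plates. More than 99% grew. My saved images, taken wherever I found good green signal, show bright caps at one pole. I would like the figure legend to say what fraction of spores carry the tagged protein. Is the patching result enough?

No. Plasmid-borne fusions can leave many spores dark even at that level of retention. Patching shows that viable spores carried the marker. To glow, a spore also needs its mother cell to express the fusion, and the protein must mature, assemble and stay attached. Variable copy number or unequal partitioning might contribute, but the cause is unsettled, so segregation calculations cannot supply your number either.

The most important change is the first one below.

1. Integrate one copy of the fusion at a neutral locus, such as the amylase gene. Keep the native promoter and ribosome binding site, since swapping them can change localization. Expect dimmer spores, but typically more than 90% labeled.

2. Choose a few hundred spores in brightfield before viewing fluorescence, and score them against an untagged control. Fields chosen for good signal will flatter the result.

3. Calculate p = fluorescent spores / n, where n is the total scored, with standard error sqrt(p(1 − p)/n). Repeat with independent preparations, and report cap frequency separately among labeled spores.

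4. Score the plasmid strain likewise, measuring retention in the same batch. Marker loss cannot explain darkness beyond the drug-sensitive fraction. Compare with the integrant before claiming natural heterogeneity, and confirm the caps, because extra copies sometimes broaden a pattern.

5. Image sporulating cells to distinguish absent expression, failed assembly and later loss. If the signal stays cytoplasmic, try the tag at the other end. Use unfused GFP to check for nonspecific adsorption.

6. Test whether the fusion rescues a deletion mutant, with the untagged gene as a control. Correct localization alone does not establish function.

The evidence comes from exosporium proteins in one species, and the plasmid dark fraction has no established size, so rely on your own counts. Your current images remain useful as a qualitative screen.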